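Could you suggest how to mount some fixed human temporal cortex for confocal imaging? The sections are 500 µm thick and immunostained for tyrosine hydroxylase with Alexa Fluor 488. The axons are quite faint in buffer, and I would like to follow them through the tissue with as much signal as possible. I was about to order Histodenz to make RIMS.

Histodenz (iohexol) dims xanthene dyes, including Alexa Fluor 488, and the loss rises with concentration. RIMS, at roughly 80-88% w/v, therefore sacrifices signal you need. Use OPTIClear, which has 32% and recovers the refractive index with other solutes.

Dissolve 3.2 g iohexol, 2.0 g N-methylglucamine and 2.05 mL 2,2'-thiodiethanol in water, adjust to pH 7-8 with HCl, and make up to 10 mL. Rock sections in at least three tissue volumes for six hours at 37 °C, then image promptly in that solution. Some dimming remains, so check a spare first.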